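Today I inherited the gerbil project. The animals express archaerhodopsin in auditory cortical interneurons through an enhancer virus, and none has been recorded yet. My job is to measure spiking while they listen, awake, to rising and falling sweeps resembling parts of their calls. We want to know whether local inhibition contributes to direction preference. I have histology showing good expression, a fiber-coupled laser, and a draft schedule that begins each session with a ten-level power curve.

That power curve worries me. Its top levels could remove enough inhibition to destabilize the network. In mice, excessive suppression can wipe out sound responses and leave cortex bursting without recovery. If that happened here, my interleaved controls would come from altered cortex too, and I might find no effect because the recurrent activity that inhibition normally shapes was already disrupted.

How sure am I? The warning rests on one lab's unquantified halorhodopsin observation, the masking is inferred, and experience with bright light varies elsewhere. Archaerhodopsin can take considerable light while changing firing only moderately. So I cannot borrow a power setting. I have to judge suppression from spikes and check these animals myself.

First I need spontaneous activity and reference responses with the laser never yet on. If firing is already sparse and bursty, I'll look for bleeding, drill heating, or too many penetrations.

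Then comes the crucial change. I'll give short pulses without sound, creep upward from very dim, and stop as soon as population firing clearly rises. That becomes the animal's setting. I'll compute 100 × (on − off)/off, provisionally accepting 25–100%, although the mouse numbers need recalibrating here.

My starting design will mix light and dark trials, with sweeps around 5–40 octaves/s. Light will lead each sound by 500 ms and outlast it by 300 ms. For each condition, I'll subtract its own baseline from the 200 ms before onset, zero any negative responses, and calculate |U − D|/(U + D) from the upward and downward responses.

I'll repeat the dark reference block after titration and at the close, comparing rate, burstiness, and response size with the original. If they have shifted for good, a null stays unresolved and I'll try more gently in an unexposed gerbil. If they hold, I can interpret the comparison, remembering that partial suppression can miss a real contribution.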